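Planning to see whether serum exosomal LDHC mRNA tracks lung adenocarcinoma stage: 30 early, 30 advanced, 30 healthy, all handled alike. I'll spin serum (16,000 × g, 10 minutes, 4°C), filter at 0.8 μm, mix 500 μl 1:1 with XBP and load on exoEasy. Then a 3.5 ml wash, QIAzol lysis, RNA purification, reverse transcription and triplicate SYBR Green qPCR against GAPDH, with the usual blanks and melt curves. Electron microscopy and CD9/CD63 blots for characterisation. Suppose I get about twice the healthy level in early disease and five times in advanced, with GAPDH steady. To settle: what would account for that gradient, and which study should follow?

The exoEasy membrane binds vesicles by a general surface property, so what reaches the QIAzol depends on how well the serum was cleared. Could cells or debris be supplying the RNA? The 16,000 × g spin pellets cells, platelets and large fragments, and the 0.8 μm filter backs it up. To create the gradient, whatever escaped would have to carry LDHC and increase with stage. Blood cells express little or no LDHC and plenty of GAPDH, so their debris would mainly move the reference signal. With GAPDH steady and all groups handled alike, debris is not a credible explanation.

The likeliest source is the tumour. LDHC is a cancer-testis gene, largely silent in normal tissues outside the testis but switched back on in some cancers, including lung adenocarcinoma. Tumour cells release vesicles that protect mRNA from serum RNases. Advanced disease means more tumour cells, more access to the circulation and possibly more LDHC per cell. Because most serum vesicles come from normal cells, the tumour's contribution can raise LDHC while barely changing GAPDH. Twofold and fivefold increases correspond to about 1 and 2.3 cycles, which is measurable with 30 people per group if the spread between individuals is moderate.

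I would read the result as serum exosomal LDHC mRNA tracking stage, most probably through tumour burden.

The next study should follow patients over time in an independent cohort. Take serum before resection, a few weeks afterwards and at follow-up visits, and measure LDHC in the resected tumour and adjacent lung. If the tumour is the source, preoperative levels should correlate with tumour expression and volume, fall towards healthy values after complete removal, and rise at recurrence. The same cohort, with healthy and benign-nodule controls, can provide ROC curves for diagnosis and show whether the starting level predicts survival beyond stage alone.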